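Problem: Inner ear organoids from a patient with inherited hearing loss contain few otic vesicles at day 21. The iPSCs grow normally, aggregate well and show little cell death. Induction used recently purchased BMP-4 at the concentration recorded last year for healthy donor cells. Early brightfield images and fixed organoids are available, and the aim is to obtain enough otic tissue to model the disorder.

Most people first repeat the run with half and double the BMP-4, then blame the genotype if nothing improves. Such a narrow search can miss entirely, because a different lot or supplier can reportedly move the effective dose by a factor of up to sixteen.

Prepare a twofold dilution series from 20 down to 0.625 ng/mL, plus wells without BMP-4, for both the patient line and a healthy control. On day 3, record outer epithelial thickness at three points on each of about ten aggregates per condition, and calculate the means. For the control, favor the dose nearest 36 µm, allowing about 6 µm on either side. An overly thick layer calls for more BMP-4.

That value is untested in disease lines, and findings from other laboratories are mixed, so check it by growing several doses to day 21. Stain for CDH1, TFAP2A, SOX10, SOX2 and SIX1, and identify the dose giving the best otic vesicles. Its day 3 thickness becomes the patient line's target whenever you change BMP-4 preparations.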